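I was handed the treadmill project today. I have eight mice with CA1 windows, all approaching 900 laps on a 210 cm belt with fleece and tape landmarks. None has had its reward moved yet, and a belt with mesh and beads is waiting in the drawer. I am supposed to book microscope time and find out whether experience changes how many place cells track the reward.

Ordinarily I would test fleece, test mesh, and call the difference novelty, but mesh would also be environment number two. It will still be number two when it is familiar, and CA1 might still be mostly goal-referenced then.

So I need three bookings: fleece before anyone touches mesh, the first mesh day, and mesh after 900 laps. The last is the one I cannot drop. If the balance returns toward fleece values, I can argue for novelty. Otherwise history is the better reading.

Each booking needs 100 laps, a 105 cm reward move, and 100 further laps. I will correlate population vectors between blocks, aligning once by belt position and once by distance from reward. Stronger reward-aligned correlation will indicate goal referencing.

Repeated moves might themselves change the code, so I will leave some mice on fleece and test them on the same dates. The next cohort should start on mesh to balance the materials.

I must establish whether the bias occurs here at all. The belt evidence is slight, and labs disagree without knowing why. In virtual reality, spatial coding can survive while goal coding grows just a little.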